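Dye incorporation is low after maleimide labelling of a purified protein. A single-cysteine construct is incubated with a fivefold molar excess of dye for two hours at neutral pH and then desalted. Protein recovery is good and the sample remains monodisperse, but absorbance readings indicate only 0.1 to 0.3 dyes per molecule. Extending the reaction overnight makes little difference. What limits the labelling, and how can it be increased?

Most likely the cysteine is oxidised or something is consuming the dye. Longer incubation fixes neither, because maleimides hydrolyse. Run Ellman's assay on freshly desalted protein, with and without denaturant.

1. Low thiol in both suggests oxidation. Reduce with 5 to 10 mM DTT for 30 minutes, desalt into degassed buffer with 1 mM EDTA at pH 7.2, and label immediately.

2. About one thiol in both points to the dye. Remove DTT, mercaptoethanol and even TCEP, then use a 10 to 20-fold excess freshly dissolved in anhydrous DMSO.

3. Thiol detected only after denaturation means burial. Move the cysteine, or label in urea if the protein refolds.

Check the dye's extinction coefficient and 280 nm correction too. Intact mass spectrometry will confirm the true labelling and reveal irreversible oxidation.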